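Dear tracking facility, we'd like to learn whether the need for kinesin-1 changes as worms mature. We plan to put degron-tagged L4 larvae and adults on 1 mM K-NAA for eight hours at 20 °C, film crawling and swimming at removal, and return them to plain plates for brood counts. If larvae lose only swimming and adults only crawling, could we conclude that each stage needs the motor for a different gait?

Thanks for the outline. Your inference treats a function that survives a short exposure as one that doesn't need the protein. When many steps separate the two, survival may just mean that the consequences haven't arrived, possibly because previously delivered material is still in use. Ending the exposure needn't prevent them, as protein can stay low for days.

Eight hours falls between the onsets at both stages. In L4 larvae, swimming suffers at around six hours and crawling at ten. In adults, crawling goes at around six and swimming at fourteen. You would probably get exactly your pattern, and wrongly infer a switch in requirement, when both stages need kinesin-1 for both gaits. The spared gait might then fail unobserved on your brood plates.

The lag belongs to the particular behaviour and stage, and a gait that is intact at removal can decline while the other recovers. Please book a continuous-auxin series for each stage first, from about 1 to 24 hours, with starts staggered so that ages match at filming. For the pulse, bring worms at removal and 24 and 48 hours later, with age-matched controls and a measurement of kinesin-1. We'll film both gaits at every visit, including whichever looked normal.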